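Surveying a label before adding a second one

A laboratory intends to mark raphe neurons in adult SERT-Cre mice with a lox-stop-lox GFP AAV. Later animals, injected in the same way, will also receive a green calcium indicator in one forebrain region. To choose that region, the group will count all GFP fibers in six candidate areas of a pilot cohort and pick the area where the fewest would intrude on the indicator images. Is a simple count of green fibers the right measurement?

GFP in an axon shows that the parent cell expresses the reporter, without establishing which transmitter that cell uses. The distinction matters when a projection is to be called serotonergic. Cre-dependent vectors can express without Cre, and a largely specific injection site does not vouch for every fiber, so such a claim requires SERT or serotonin staining in the labeled axons of each field.

Here the laboratory wants to know how many green fibers will appear in its images. Every labeled axon adds to that interference, whatever it releases and however its GFP was switched on. A fiber labeled through leak counts just as much as one from a serotonin neuron, and discarding marker-negative fibers would understate the quantity of interest. The simple count is correct, and it proceeds in the ordinary way.

1. Inject the pilot mice with the lot, dose and coordinates intended for the main experiment, and allow the same expression time.
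2. Fix and section the brains, and verify that each injection reached the raphe.
3. Outline the six areas using anatomical landmarks. Select sections at regular intervals from a random starting point, so that conspicuous patches are not favored.
4. Process the sections together, and acquire stacks of equal thickness at fixed microscope settings.
5. Set the detection threshold using uninjected tissue, and exclude autofluorescent granules and blood vessels.
6. Count every GFP fiber crossing a standard sampling grid, and divide by the total length of grid line examined.
7. Average the values for each area within each mouse, and then compare the areas across mice. Record the outcome as GFP fiber density.

The group should keep all green fibers in the count and place the indicator in the area with the consistently lowest density.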